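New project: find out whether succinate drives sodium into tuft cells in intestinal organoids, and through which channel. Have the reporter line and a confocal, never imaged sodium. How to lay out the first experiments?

Start by establishing a succinate response in identified tuft cells, then test the channel. The leading candidate is TRPM5, opened by calcium released downstream of the succinate receptor SUCNR1. Assuming mouse organoids, I would proceed as follows.

1. Use small intestinal organoids, ideally ileal. If tuft cells are scarce, add IL-13 at 10 to 20 ng/mL for two to three days. Monolayers on thinly coated glass make loading and apical access easier.

2. Choose a dye that suits the reporter. ION Natrium Green-2 works with a red reporter, but overlaps with GFP. With GFP, consider SBFI on a widefield or two-photon system. For the green dye, start at 5 µM with 0.02% Pluronic for 45 to 60 minutes, then wash and rest for 20 minutes.

3. Validate the measurement at 37°C with low laser power and a frame every two to five seconds. Buffer changes should leave it flat, and 5 to 10 µM gramicidin should give a clear rise.

4. Record two minutes of baseline, then apply 1 mM succinate, later spanning 0.1 to 10 mM. Normalise each cell to its baseline and compare tuft cells with their neighbours across at least three independent cultures. Match pH, osmolarity and sodium in the control, since disodium succinate brings two sodium ions per molecule.

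5. Replace external sodium with NMDG. Losing the response supports influx.

6. Test TRPM5 with 50 to 100 µM triphenylphosphine oxide, then confirm with Trpm5 and Sucnr1 knockouts. Run the blocker alone too, since at higher doses it can itself raise the sodium signal and hide a block. This may not happen in tuft cells, but let the knockout decide if the blocker fails. Losing TRPM5 should reduce the sodium signal while sparing initial calcium release. A response that persists without SUCNR1, especially in neighbours too, suggests sodium-coupled succinate transport.

Run a calcium imaging pilot early, because it is easier and shows whether your cells sense succinate at all. If calcium rises but sodium does not, the influx may be too small for the dye, and patch clamping reporter-positive cells is the best fallback.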